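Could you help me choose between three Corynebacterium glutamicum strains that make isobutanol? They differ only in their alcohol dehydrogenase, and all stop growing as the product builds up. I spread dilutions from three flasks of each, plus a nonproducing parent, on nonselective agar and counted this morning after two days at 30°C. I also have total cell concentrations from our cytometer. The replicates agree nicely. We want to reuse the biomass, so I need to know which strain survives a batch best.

Keep those plates and recount them daily until every strain stops gaining colonies. Cells stressed by their product can take about five days to appear, and even close relatives can differ in that delay. Today's count therefore mixes survival with recovery speed, and your apparent loser could be the best survivor. Replicates share this error, however well they agree.

1. Dot today's colonies on the plate bottoms, and save the sparse dilutions too.
2. Hold everything at room temperature, protected from drying, beside uninoculated plates that will reveal contamination.
3. Mark newcomers through at least day five, finishing once all strains have gone two days without any.
4. From plates ending with 30–300 colonies, calculate CFU/mL = colonies / (mL spread × dilution fraction).
5. Divide by your cytometer's cells/mL and rank on that culturable fraction. List days to plateau separately, since slow strains can also survive poorly.

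The five-day guide rests on limited E. coli evidence, so let your own daily counts set the endpoint for Corynebacterium.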